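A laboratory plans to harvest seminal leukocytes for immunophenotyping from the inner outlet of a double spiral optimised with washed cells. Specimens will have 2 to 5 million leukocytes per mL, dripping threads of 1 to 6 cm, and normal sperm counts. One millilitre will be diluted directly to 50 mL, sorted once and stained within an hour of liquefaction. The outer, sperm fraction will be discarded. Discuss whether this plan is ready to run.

Deterioration during storage is the familiar hazard in immunophenotyping, but staining within an hour makes it a minor issue.

The weakness lies in giving samples of very different consistency one treatment, on the assumption that dilution makes them alike. Gel-like components may remain as fragments, and a device that sorts by position may pack them into the lane that its largest particles would otherwise occupy.

In this plan, those particles are the product. Specimens with threads up to 2 cm should separate at once, but interference is expected from 2 to 4 cm, and above 4 cm perhaps only one leukocyte-sized particle in six or seven will reach the inner outlet. The rest would be thrown away with the sperm, making viscous specimens appear poor in leukocytes. A normal sperm stream would suggest that all was well.

The plan therefore needs revision. In viscous, unwashed semen, even at 50-fold dilution, the first pass or two mainly condition the fluid, probably by fragmenting or removing gel, and large particles return inward only afterwards. The laboratory should grade each specimen and recirculate the outer output of the thicker ones at the same flow rate, starting with four passes. About 3 mL will remain, which must exceed the dead volume. Every inner fraction should be saved, since the later ones may hold most of the harvest.

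Because the evidence rests on beads in one channel design, pilot runs should track both fluorescent 10-µm beads and real leukocytes at each outlet after every pass, with imaging to confirm the beads' return to the inner wall. Specimens in which focusing never recovers need further dilution or a prewash.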